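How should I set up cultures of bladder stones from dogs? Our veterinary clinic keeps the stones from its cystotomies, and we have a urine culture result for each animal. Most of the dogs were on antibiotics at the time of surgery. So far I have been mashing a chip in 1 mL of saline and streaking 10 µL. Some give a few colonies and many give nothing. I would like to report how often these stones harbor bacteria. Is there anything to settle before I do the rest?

Settle how you break the stones, because that can change the percentage you report. Your plates with a few colonies are the clue. You are looking at one hundredth of the tube, so three colonies mean about 300 colony-forming units (CFU) per mL. Had a little more of that population stayed inside the chips, you might have seen nothing. Some of your blank plates could be just such cases.

I would switch to one short run in a bead mill. People worry that it kills bacteria, but with a brief cycle the extra release seems to more than cover the loss.

Weigh a chip and put it in a reinforced tube with metal beads and 1 mL of sterile buffer. Try 15 seconds at around 8,000 rpm. Machines vary, so practice on leftovers and adopt the shortest run that gives a slurry. Plate 10 µL each onto blood and MacConkey agar, then incubate at 37°C with 5% carbon dioxide for 48–72 hours. Multiply colonies by 100 for CFU/mL, and identify even the scanty growth.

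Send a tube without stone through the same steps. An organism that matches the dog's urine is believable, while an environmental species with no match deserves suspicion.

This advice is borrowed from limited evidence on human kidney stones, where quick grinding may lose around a quarter of positives. Your figure could differ, especially if you grind thoroughly. To find out, randomize two equally heavy pieces of each stone between the methods, using the same buffer volume. Subtract the mashing-only positives from the milling-only positives and divide by the number of stones to get the gain. Test the disagreements with an exact McNemar test, and make sure that heavier pieces do not account for them.

In your report, mention that these conditions miss anaerobes and some fastidious bacteria.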